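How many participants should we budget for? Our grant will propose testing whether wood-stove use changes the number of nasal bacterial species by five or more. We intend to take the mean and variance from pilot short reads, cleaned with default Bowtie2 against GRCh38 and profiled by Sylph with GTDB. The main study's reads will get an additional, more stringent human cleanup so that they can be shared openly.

The usual approach is to put the pilot's variance straight into a power calculation, but here the pilot and main study would measure richness differently. Refiltering such nasal reads with Bowtie2 `--very-sensitive-local`, mates unpaired, shrinks Sylph's counts by some two-thirds. Five species then becomes a much larger relative difference, and you cannot assume the variance carries over. Stable overall composition and negligible simulated viral loss do not protect you.

Use those settings against T2T-CHM13 for sharing, excluding any pair in which either mate aligns. Apply them now to 5 to 10 pilot samples and profile both versions alike. If counts drop, a sensible first move is to map the excluded reads to T2T-CHM13 and several lost species, since neither count is proven correct. Plan on default-cleaned data for diversity only if those reads favour the bacteria and span their genomes.

Then process the entire pilot with your chosen filter, reconsider the five-species target, and calculate enrolment from that variance. Specify the same filter for both exposure groups in the grant.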